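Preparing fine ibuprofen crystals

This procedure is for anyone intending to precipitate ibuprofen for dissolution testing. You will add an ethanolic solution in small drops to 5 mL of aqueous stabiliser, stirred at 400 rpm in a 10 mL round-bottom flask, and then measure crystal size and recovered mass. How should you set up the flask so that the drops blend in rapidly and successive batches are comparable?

1. Clamp the needle and record its distance above the liquid, because rpm alone does not define mixing. In aqueous ethanol at this scale and 400–800 rpm, a 3.5 cm fall accelerates mixing about five- to eightfold, at least as much as doubling speed. The benefit is lost at 200 rpm.
2. Time four indicator additions at the surface and four from 3.5 cm, as your mixture may respond differently.
3. If the gain lies within the scatter, retest at 800 rpm. If it still does, rely on stirring.
4. Adopt the quicker arrangement wherever crystal size and recovery are acceptable, and use it for every batch.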